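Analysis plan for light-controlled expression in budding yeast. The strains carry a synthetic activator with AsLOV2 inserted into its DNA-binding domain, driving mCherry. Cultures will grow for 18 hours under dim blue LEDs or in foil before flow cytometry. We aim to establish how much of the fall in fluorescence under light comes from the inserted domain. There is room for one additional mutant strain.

The additional strain will carry Q513L (full-length phototropin numbering) as the dark-state control. The customary locked mutants, C450V and I532E/A536E, can retain tenfold or greater switching overnight, which we could mistake for nonspecific light damage.

Evidence is mixed across labs and may not transfer to yeast. We will therefore test mutant, parent and insert-free activator under both 18-hour conditions, calculating (dark − background)/(light − background) with reporter-free yeast as background. Acceptance requires a ratio near one and output resembling the unilluminated parent's, which excludes an inactive protein.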